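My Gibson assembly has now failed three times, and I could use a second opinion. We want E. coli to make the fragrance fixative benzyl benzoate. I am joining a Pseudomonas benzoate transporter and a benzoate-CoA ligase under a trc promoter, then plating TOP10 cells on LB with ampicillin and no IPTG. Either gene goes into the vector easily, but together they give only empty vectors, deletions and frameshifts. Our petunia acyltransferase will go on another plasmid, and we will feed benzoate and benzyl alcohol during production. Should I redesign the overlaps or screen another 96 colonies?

I would do neither yet. Rebuild the plasmid with an enzyme that can dispose of benzoyl-CoA while the colonies are growing.

Your assembly may be working and the correct transformants failing to grow. The trc promoter is leaky, and LB can contribute small amounts of benzoate-like compounds. Your two proteins would steadily convert the cell's limited CoA into thioesters it cannot recycle. That would explain why you recover only broken versions.

First, go through the whole build and find each stage where transporter and ligase coexist without CoA release, assuming that plain LB contains substrate.

Second, choose a consumer that will work on those plates. Normally I would use the next pathway enzyme, but your acyltransferase needs benzyl alcohol, which you supply only during production. A plant biphenyl synthase is a better candidate because it uses the host's malonyl-CoA and releases CoA. Low activity should be enough for trace substrate. It will divert some benzoyl-CoA, so look for its product when you measure ester yields.

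Third, add the synthase to your existing ligase plasmid and bring in the transporter afterward, or join all three in one reaction. Expect this bigger plasmid to come more readily.

Fourth, stop sequencing the old plates. If the synthase is unacceptable in your final strain, you could try stronger repression or defined medium, though neither has been tested as a fix.

Fifth, make sure the new clones have not escaped by losing a function. Measure benzoyl-CoA formation in lysates. Then grow them beside a transporter-free version in a benzoate series up to about 10 mM, with and without IPTG. An active transporter should increase sensitivity, possibly even before induction.

The evidence for rescue is qualitative, and the CoA explanation is inferred. Splitting your old assembly between LB and suitably supplemented defined plates would be a cheap check.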